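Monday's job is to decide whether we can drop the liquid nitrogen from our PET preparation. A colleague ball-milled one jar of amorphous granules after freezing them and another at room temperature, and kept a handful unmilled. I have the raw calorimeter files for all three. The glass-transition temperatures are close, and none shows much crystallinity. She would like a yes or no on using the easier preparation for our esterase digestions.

Keep the nitrogen until I've compared the heights of the glass-transition steps: that is what I'll tell her. Grinding can shift PET from the mobile amorphous state into a rigid amorphous state that digests less readily, probably because of frictional heating. Both count as noncrystalline, and the transition's temperature doesn't tell me how much of each there is. Its height does, because only mobile chains contribute.

I'll confirm the heat-capacity calibration and open the first heatings, as remelting wipes out the evidence. Avoiding the peaks, I'll project both baselines to the transition midpoint. The gap (W/g) over the scan rate (K/s) is ΔCp. Dividing that by 0.405 J/(g·K) gives the mobile share. The crystalline share is (ΔHm − |ΔHcc|)/(140 J/g), using the melting and cold-crystallization enthalpies, and the remainder is rigid.

Each powder must match the granules on all three. I'll start with three percentage points for crystallinity and five for the others. Those limits are untested, so I'll also digest the same sieve cut from both jars and see whether release follows the mobile share.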